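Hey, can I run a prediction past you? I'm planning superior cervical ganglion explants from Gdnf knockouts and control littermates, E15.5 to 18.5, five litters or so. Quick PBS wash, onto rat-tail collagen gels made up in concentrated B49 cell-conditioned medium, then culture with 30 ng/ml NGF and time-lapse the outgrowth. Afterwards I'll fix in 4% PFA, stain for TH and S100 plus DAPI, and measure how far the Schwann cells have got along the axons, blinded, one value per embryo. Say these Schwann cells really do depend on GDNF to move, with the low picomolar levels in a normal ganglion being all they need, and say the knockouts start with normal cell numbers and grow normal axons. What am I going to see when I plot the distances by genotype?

The expected phenotype rests on knockout Schwann cells lacking GDNF while control cells have it, so every source of GDNF in the dish matters. The knockout removes the ganglion's own supply, but the cells can still respond to GDNF from outside. B49 is the rat glial line from whose conditioned medium GDNF was originally purified, and here that medium is concentrated and built into the gel.

Using the same gel for both genotypes might seem to cancel its influence. That would hold if it simply added the same distance to each, but the response saturates. Controls already have enough GDNF and gain little, whereas knockouts receive exactly what they lack. The shared ingredient therefore erases the difference being measured.

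The remaining question is whether enough survives in the culture. GDNF is a dimer of roughly 30 kDa, so a few picomolar is roughly 0.1 ng/ml. The concentration in this batch is unknown, but even a rough working figure of 1 ng/ml would be about ten times that. Dilution into the overlying medium will lower it, but GDNF is fairly stable, the stock is concentrated, and the explants sit directly on the source. It would probably remain sufficient. The PBS wash offers no protection, since it comes before the exposure.

The plot will most likely show overlapping distances for knockouts and controls, with Schwann cells well out along the axons in both, even though they really do depend on GDNF. Older and younger embryos may differ, but littermates should look alike. To reveal the dependence, the gels should be made in defined, unconditioned medium with the same NGF. Knockout Schwann cells should then lag behind, and adding recombinant GDNF should restore their migration. If the B49 medium is indispensable, it should be immunodepleted of GDNF and compared with mock-depleted medium.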